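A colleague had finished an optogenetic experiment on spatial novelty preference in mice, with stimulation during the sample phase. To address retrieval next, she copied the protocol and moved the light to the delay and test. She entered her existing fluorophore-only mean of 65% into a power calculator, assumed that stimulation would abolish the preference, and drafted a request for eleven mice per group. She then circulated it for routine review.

First pilot opsin-free mice with light during the delay and test, and proceed only if they clearly exceed 50%. That timing can push controls to chance even when sample-phase light does no harm, so the 65% cannot be carried over. Distraction is suspected, though the evidence is thin. Until the pilot is done, assume 50–55%. A baseline of 55% leaves a third of the expected effect and requires nine times as many mice, while 50% leaves no deficit to detect. Size the groups from the pilot, or change tasks if preference disappears.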